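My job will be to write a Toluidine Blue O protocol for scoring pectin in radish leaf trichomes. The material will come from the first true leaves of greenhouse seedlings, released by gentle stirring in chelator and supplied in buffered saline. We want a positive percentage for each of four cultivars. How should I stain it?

These will be thick-walled cells with few breaks, and a probe that can't get into dense material makes its target seem rare. I remember that gold-labelled antibodies barely mark a protein buried in kidney basement membrane, probably because they can't work through the mesh. If radish walls hinder dye, I would rank the least permeable cultivar as the poorest in pectin.

In Arabidopsis, stirred trichomes warrant about an hour against five minutes for vortexed ones, probably because unbroken walls delay the dye. Radish needs its own test. I'll sample every cultivar after 5, 30, 60 and 120 minutes in 0.01% dye in the dark, and specify a time when all the percentages have settled. If cells stay pale but a separate aliquot takes Ruthenium Red, I'll extend the incubation instead of recording pectin loss.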